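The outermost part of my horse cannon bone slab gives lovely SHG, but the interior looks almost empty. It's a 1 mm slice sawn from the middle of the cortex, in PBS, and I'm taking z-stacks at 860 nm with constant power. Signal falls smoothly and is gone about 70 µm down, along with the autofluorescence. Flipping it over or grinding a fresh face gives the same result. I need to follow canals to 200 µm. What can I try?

You're almost certainly hitting the normal scattering limit of dense bone, since both signals fade together from every face.

First, ramp power with depth, checking for damage on a spare area. Use a water immersion objective and non-descanned detectors, and try 1000 to 1100 nm with a filter at half that wavelength. Expect gains, though probably short of 200 µm.

Clearing is your best bet for the rest. Fix, take an offcut through graded thiodiethanol to 80 to 97% over a day or two, and use a suitably index-matched objective. If that's insufficient and mineral is expendable, decalcify in 10% EDTA for a few weeks before clearing.

If you only need canal paths, micro-CT at 2 to 5 µm voxels is simpler and keeps the slab intact.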